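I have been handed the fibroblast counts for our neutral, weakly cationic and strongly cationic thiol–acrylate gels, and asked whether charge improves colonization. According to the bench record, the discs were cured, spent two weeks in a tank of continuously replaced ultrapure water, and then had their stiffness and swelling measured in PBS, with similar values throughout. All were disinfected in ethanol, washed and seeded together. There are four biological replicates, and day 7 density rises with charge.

My first thought is whether anything besides the network could be keeping cells off the neutral gels. That can happen when discs go from the mold to the culture plate with only a quick rinse. Unbound polymer or solvent probably stays inside, even with purified prepolymers, and strong charge can mask its effect. With discs like those, I would ask for a set dialyzed for several days and compare the two.

These discs, however, sat in constantly renewed water for two weeks after curing. That already provides the extraction I would have requested, and every formulation received it. Another dialysis arm would just repeat it. Ethanol treatment was uniform too, and the mechanical measurements came after the soak, so they reflect any hydrolysis in the tank.

I will analyze the counts as usual. I will average fields within each biological replicate, compare the three formulations by ANOVA with replicate as a block, and give density ratios with confidence intervals. If the rise holds up, I will report that charge improves colonization by these fibroblasts in this medium.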